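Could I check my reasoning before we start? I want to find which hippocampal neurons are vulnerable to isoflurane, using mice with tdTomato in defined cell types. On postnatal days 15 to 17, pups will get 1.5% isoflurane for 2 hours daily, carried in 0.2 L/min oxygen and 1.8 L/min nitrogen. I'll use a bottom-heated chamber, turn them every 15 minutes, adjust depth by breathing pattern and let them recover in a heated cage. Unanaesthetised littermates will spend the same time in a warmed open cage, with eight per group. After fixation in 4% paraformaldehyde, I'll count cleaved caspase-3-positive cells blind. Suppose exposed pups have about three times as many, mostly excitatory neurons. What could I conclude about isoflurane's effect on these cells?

I first want to know whether these neurons could be short of oxygen. Isoflurane depresses breathing and blood pressure, and watching the breathing pattern won't reliably reveal desaturation. In warm, two-week-old pups at 1.5% with an adequate oxygen supply, I'd expect that to be a modest concern. But when I work out the carrier gas, 0.2 L/min of oxygen in a total of 2.0 L/min is only 10% oxygen, about half that in room air.

Is that enough to matter? Inspired oxygen pressure would be about 70 mmHg at sea level, and after allowing for carbon dioxide, arterial pressure could be roughly 25 to 40 mmHg. An awake pup would partly compensate by breathing harder, but isoflurane blunts that reflex. These pups would be severely hypoxaemic for two hours on three successive days, and some might die. Anaesthesia lowers the brain's oxygen demand, but I can't count on that to protect them.

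The littermates in the open cage breathe 21% oxygen, so the groups differ in both drug and oxygen supply. The cell types won't separate the causes either, because hypoxia can also activate caspase-3, and hippocampal pyramidal neurons are particularly susceptible to it.

So I could conclude only that isoflurane combined with 10% oxygen increases apoptosis, mostly in excitatory neurons. The threefold rise could come from the drug, the hypoxia or their interaction, and wouldn't establish vulnerability to isoflurane itself. Before starting, I'd check whether the flows were written down correctly and change to about 30% oxygen, for example 0.6 L/min oxygen with 1.4 L/min nitrogen. I'd give controls the same gas in a matching warmed chamber, measure chamber oxygen, and confirm saturation or blood gases in a few pilot pups.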